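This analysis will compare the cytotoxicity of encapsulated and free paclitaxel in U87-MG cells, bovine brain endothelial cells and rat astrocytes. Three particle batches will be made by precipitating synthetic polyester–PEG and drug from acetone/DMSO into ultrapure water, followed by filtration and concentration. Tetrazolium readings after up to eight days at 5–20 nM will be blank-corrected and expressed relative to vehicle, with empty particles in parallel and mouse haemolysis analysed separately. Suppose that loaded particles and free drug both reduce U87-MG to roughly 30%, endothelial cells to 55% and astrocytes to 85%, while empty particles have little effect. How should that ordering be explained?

The obvious reading is that the ordering reflects each cell type's response to paclitaxel itself. At 5–20 nM, the drug disturbs microtubule dynamics and acts mainly on cells attempting mitosis. U87-MG cells divide readily, brain endothelial cultures usually divide more modestly, and astrocytes often slow greatly as they become confluent. Over eight days, the cultures that would have expanded most fall furthest behind their vehicle controls.

A carrier effect could undo this reading if the polymer were toxic to some cells, or if differences in particle uptake set the ordering. Neither fits the supposed result. Empty particles do little, which also argues against harmful residual solvent, and free drug gives the same ordering without any carrier. The match indicates that the formulation supplies active paclitaxel, although an exposure this long cannot distinguish uptake of particles from release into the medium.

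Division rate need not explain the whole gap. Brain endothelial cells can export paclitaxel through P-glycoprotein, and the three cultures come from different species. These factors could alter the spacing, but they are still properties of the cells' response to the drug. Comparing vehicle wells at the start and end of treatment will show how well sensitivity tracks growth. The percentages will be described as relative metabolic signal, since a value of 30% can arise from arrested growth as well as from death. Haemolysis addresses red cell membrane damage and has no bearing on this ordering.

The first reading therefore holds. We will report that encapsulation preserves paclitaxel's activity and its existing pattern of sensitivity, with U87-MG most affected, endothelial cells intermediate and astrocytes least affected, most plausibly because of differences in proliferation. The particles add no evident tumour selectivity.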